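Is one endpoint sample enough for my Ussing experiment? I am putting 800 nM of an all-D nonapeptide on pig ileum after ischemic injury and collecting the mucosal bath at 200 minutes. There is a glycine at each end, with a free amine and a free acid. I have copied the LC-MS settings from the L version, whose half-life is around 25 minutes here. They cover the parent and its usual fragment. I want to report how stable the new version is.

Your bath readings will reflect what remains after continual contact with brush-border enzymes, which nibble peptides from their ends. Inverting the chiral residues leaves achiral glycine as it was, so trimming can continue despite its D-neighbors.

Budget for only a doubled half-life, about 50 minutes. Then 800 × 2^(−200/50) predicts 50 nM at your endpoint. Half-lives of 25 and 100 minutes bracket that at roughly 3 to 200 nM. Calibrate from about 3 nM to above the dose, allowing for quench dilution.

One late sample cannot show the shape of the decline. Add samples at 0, 20, 40, 70 and 100 minutes, fit ln(concentration) versus time, and report −0.693/slope as the half-life if there is no curvature.

Also widen those copied settings to cover N-terminal, C-terminal and double trimming. A different fragment may now dominate, and missing it could make digestion look like uptake or adsorption.

Other labs have had mixed outcomes, so let your time course decide whether the doubling holds for you.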